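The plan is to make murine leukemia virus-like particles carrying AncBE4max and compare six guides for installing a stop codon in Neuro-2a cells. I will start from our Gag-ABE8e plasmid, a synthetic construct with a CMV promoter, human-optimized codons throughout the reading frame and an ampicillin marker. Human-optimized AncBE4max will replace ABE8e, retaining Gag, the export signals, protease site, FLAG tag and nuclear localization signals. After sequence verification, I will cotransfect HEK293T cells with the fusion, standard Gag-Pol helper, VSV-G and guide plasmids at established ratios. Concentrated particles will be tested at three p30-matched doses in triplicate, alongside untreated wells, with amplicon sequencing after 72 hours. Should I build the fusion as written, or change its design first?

This particle architecture works for ABE8e because Gag carries the editor into budding particles, the export signals keep the fusion cytoplasmic in producer cells, and protease cleavage frees a guide-loaded editor to enter the recipient nucleus. We are keeping all of those parts, and AncBE4max uses the same kind of Cas9 nickase and guide. What changes is the deaminase and the addition of two uracil glycosylase inhibitor domains.

The extra mass could reduce loading somewhat, but it is a modest addition to an already large fusion, and the helper supplies unfused Gag for assembly. The inhibitors travel attached to the editor, so they arrive where we need them. Transient delivery may give less editing than plasmid expression would, but all six guides share that limitation.

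We should also ask whether we can propagate the plasmid, since a cytidine deaminase expressed accidentally in E. coli can be toxic and mutagenic. Native viral sequence upstream could supply a cryptic bacterial promoter, or unwanted splice sites in the producer cells. Our reading frame is recoded throughout, however, including Gag, so we have no reason to assume such native signals survive. Recoding could create others by chance, but nothing here points to that, and we are already verifying the sequence. An intron or a new backbone would be answering a problem we have no evidence for.

As for the comparison, matching p30 equalizes particles rather than active editor, but differences in guide loading are part of the performance we want to rank. Three doses should expose saturation, untreated wells establish sequencing background, and amplicon reads at 72 hours will distinguish the intended stops from bystander edits and indels.

Let's build the fusion as written and run the six-guide comparison as planned. We can be reasonably confident that it will yield active particles and a usable ranking, though the absolute editing efficiency is harder to predict.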